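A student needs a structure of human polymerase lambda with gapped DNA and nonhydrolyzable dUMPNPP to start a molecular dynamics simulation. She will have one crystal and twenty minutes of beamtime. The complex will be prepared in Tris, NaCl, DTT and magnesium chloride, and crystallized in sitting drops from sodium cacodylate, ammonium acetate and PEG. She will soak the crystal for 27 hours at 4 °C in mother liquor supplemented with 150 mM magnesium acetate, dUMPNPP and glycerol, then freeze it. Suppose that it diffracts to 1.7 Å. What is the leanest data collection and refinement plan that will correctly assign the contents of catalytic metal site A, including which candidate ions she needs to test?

We usually identify a bound metal from its density and anomalous signal, which works when the candidates differ appreciably in electron count. Here we expect Mg²⁺, but the NaCl and cacodylate supply Na⁺, and both ions have ten electrons. Either would refine with a plausible B factor, and neither gives useful anomalous signal at ordinary wavelengths. A second wavelength would waste our twenty minutes.

Could we assume that 150 mM magnesium settles it? Twenty-seven hours is ample for diffusion, but acetate complexes some magnesium, and site A binds more weakly than site B, where the triphosphate chelates the metal. Its preference also depends on how the primer terminus sits against the analogue. Sodium therefore remains a real possibility, and the wrong charge would distort the simulation from its first step.

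Geometry does separate them. Magnesium favours a tight octahedron with oxygen distances near 2.1 Å, whereas sodium sits near 2.4 Å, often with five or irregularly arranged ligands. At 1.7 Å we can see that difference across several bonds, provided our restraints have not imposed it. Site B gives us an internal comparison. Water or ammonium would make contacts near 2.8 Å and need no separate trial, chloride is implausible among carboxylates, and no transition metal was added.

She should collect one modest-dose native sweep of 180 to 360 degrees near 1 Å and phase from a known polymerase lambda model. She should refine site A as both Mg²⁺ and Na⁺, with metal–ligand distance restraints off. Octahedral distances near 2.1 Å mean magnesium, about 2.4 Å means sodium, and intermediate values should be reported as probably mixed. We can be fairly confident this identifies a dominant ion.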